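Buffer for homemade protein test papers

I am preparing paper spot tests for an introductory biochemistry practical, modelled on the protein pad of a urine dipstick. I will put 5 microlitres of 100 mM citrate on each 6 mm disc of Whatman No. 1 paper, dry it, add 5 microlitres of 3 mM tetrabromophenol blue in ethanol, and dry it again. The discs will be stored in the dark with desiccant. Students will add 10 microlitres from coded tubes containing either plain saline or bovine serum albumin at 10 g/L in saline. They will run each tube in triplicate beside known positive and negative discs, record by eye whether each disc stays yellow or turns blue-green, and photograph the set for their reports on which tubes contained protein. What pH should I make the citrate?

The test works because albumin preferentially binds the blue, deprotonated form of tetrabromophenol blue, shifting the colour at a pH where free dye is still mostly yellow. The free dye changes over roughly pH 3 to 4.6, so the buffer needs to hold it at the bottom of that range. Much higher and the saline discs will look green, while much lower and the response to protein weakens.

Your drying steps should preserve that pH. Citric acid and its sodium salts are not volatile, so each disc keeps its 0.5 micromoles of buffer. The ethanol may move some dye towards the rim as it evaporates, but an uneven spot is still readable for a yes or no answer. When a student adds 10 microlitres, the citrate redissolves at about 50 mM, and with its first pKa near 3.1 it buffers well just where you need it.

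Alkaline samples can overwhelm a dipstick and give false positives, but plain saline has essentially no buffering capacity, so that worry does not apply here. The albumin will take up some acid and may raise the pH by a few tenths, but this happens only in tubes that really contain protein and pushes the colour in the correct direction. Sensitivity should be ample too. Each positive disc receives about 1.5 nanomoles of albumin against 15 nanomoles of dye, each albumin can bind several dye molecules, and 10 g/L is near the top of an ordinary dipstick's scale. Your known positives and negatives will show students what each result looks like.

The one practical wrinkle is that 10 microlitres is more than a 6 mm disc of this paper can absorb. On a paper towel, the excess would wick buffer and dye away or carry them into a neighbouring spot. On a nonabsorbent surface, it simply sits as a small bead with the reagents still in it.

Make the citrate pH 3.0, adjusting 100 mM citric acid with sodium hydroxide before bringing it to volume, and have students space the discs out on white plastic or a tile. I am confident you will get a clear yellow versus blue-green distinction.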